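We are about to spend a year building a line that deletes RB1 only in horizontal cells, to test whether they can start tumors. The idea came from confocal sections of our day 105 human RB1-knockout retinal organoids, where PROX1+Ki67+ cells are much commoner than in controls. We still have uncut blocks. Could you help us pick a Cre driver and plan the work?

Before choosing a driver, establish which cells are dividing. RB1-deficient cone precursors can express PROX1 and could account for your whole increase. A PROX1 or ONECUT driver might be active in them too.

Stain new sections with DAPI, PROX1, Ki67 and RXRγ together, confirming that RXRγ labels tumor and spares control horizontal cells. Score each nucleus through its depth, and compare Ki67 between genotypes among PROX1+RXRγ− cells only. Your counts justify the line only if the excess survives, and a further panel shows that those cells are not VSX2+ progenitors.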